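Why would a browner culture hold less evidence of how it turned brown? In bacteria making the pigment pyomelanin, the precursor can peak at the first tint and nearly disappear as the colour deepens, probably because it oxidises quickly. Analyse a dark flask and you may choose the wrong pathway.

Stem cell screens can mislead similarly. Genes that strongly drive differentiation act within a day, but the cells carrying them then divide slowly and die more often. A late harvest loses the best hits. In both cases, the evidence drains away while the experimenter waits. Now consider your proposal.

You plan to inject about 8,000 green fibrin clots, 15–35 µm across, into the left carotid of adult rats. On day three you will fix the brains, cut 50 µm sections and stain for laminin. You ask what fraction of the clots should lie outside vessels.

You too would look only once, long after the start, for something perishable. Your clots correspond to the precursor and the dwindling cells, and day three to the late harvest. How fast they go has to be learned in the animal. Although some last for days in mice, clots this small can be undetectable in rat vessels and brain tissue by 24 hours. The evidence covers few rats and one preparation, but expect nothing to score. Your fraction would be undefined, and could be mistaken for proof that clots never leave vessels.

Pilot your clots immediately after injection and at 1, 3, 6 and 24 hours, then choose a time when enough remain. Add a low, known dose of red polystyrene beads to verify delivery. For escape over days, study the beads themselves, without applying their proportions to fibrin.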